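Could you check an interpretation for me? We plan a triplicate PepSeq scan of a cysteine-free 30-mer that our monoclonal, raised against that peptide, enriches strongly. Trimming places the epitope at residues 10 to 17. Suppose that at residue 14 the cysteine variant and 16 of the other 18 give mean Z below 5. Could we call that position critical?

Peptide scans often miss conformational epitopes, but your antibody already binds this peptide well.

You are inferring importance from lost signal, which misleads when the loss comes from the residue introduced or its context. In PepSeq a lone cysteine tends to depress enrichment even outside the epitope, and other flanking changes can move it either way. Those effects produce false calls when a position is judged on one or a few variants.

Your call would survive discarding the cysteine result altogether. Sixteen other replacements abolish binding, comfortably exceeding the working rule of 12 out of 19, and the position lies within the trimmed epitope. Report residue 14 as critical in the usual way.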